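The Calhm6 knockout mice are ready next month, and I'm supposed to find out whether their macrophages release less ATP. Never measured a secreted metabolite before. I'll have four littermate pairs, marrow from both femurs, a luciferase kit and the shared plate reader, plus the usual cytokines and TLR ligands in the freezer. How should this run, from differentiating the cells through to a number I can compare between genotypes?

I'd let ATP accumulate during three hours of TLR stimulation in normal calcium-containing medium. Brief calcium removal, the usual CALHM1 assay, risks a false negative, probably because CALHM6 stays inside the cell until recruited to the surface. Its opening trigger is unknown, so pilot this on spare wild-type cells now.

1. Differentiate each littermate pair together for seven days on non-treated dishes in 20 ng/ml M-CSF, topping up on day three.
2. Seed 50,000 cells per well in 96-well plates, in quadruplicate, with extra wells for lysis. Rest overnight.
3. Add poly(I:C) (50 µg/ml), LPS (100 ng/ml) and 1 mM ARL67156 to slow ATP breakdown, in 100 µl final volume. Give unstimulated wells of both genotypes ARL67156 alone.
4. Leave for three hours at 37°C without changing the medium, then collect 50 µl. Confirm Calhm6 induction by qPCR.
5. Spin, then read in white plates against 1 nM to 1 µM standards in matching medium, diluting lysates into range. Check LDH, since a little cell death can swamp release.
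6. Subtract blanks, correct for volumes and divide released by total ATP. Average wells per mouse, subtract unstimulated from stimulated, and compare genotypes with a paired t-test (n = 4). The wild-type increase minus the knockout increase is your CALHM6-dependent release.

Pipette slowly down the wall, because shear releases ATP. If the pilot shows nothing, check that spiked ATP survives the incubation, especially with serum present, and sample during the first six hours of stimulation.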